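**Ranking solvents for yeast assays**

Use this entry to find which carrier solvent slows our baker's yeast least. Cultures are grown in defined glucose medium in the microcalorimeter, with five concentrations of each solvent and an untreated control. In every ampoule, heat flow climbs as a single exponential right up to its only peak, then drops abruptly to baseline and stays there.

1. Look over the complete traces. Early rates mislead when a later metabolic phase responds differently, or when changes in nutrient affinity offset changes in maximal rate. These cultures have one phase and stay exponential to its end, so they are effectively nutrient-saturated and the ordinary analysis applies.
2. Fit a line to the natural logarithm of heat flow against time during the rise, because its slope is the growth rate.
3. Divide by the control's slope and rank solvents at their working concentrations. Fitting affinity would add nothing useful.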